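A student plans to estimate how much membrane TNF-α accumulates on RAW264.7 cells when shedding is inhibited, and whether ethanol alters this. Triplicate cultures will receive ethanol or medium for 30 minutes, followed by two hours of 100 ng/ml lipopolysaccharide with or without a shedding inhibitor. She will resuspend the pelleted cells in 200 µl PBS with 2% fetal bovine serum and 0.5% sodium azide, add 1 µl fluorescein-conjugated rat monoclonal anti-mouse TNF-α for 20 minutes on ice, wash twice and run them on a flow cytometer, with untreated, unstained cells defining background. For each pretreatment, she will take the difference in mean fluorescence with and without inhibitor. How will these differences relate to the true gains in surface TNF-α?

Suppose we got the wrong answer and worked backwards. Our first suspect would be Fc receptor binding, since unstained cells cannot reveal it and macrophages do bind rat IgG. But we subtract two stained samples that received the same lipopolysaccharide and pretreatment, so their shared background cancels, including any change caused by ethanol. To mislead us, the inhibitor itself would have to alter Fc binding, within two hours, by an amount comparable to the TNF-α gain. That is unlikely when it is retaining a strongly induced protein that is normally shed rapidly.

Our second suspect would be TNF-α lost once the inhibitor is washed away. Cleavage could resume during a long, warm harvest, but it is very slow on ice, so prompt chilling keeps this small.

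Could antibody run short? Assuming a typical stock, 1 µl supplies roughly a trillion molecules, against perhaps a hundred billion sites on a million cells. Incomplete binding would then scale all the signals similarly.

We should expect the differences to track the true gains in surface TNF-α roughly proportionally, in fluorescence units, so comparing them between ethanol and medium is valid. Fc binding may inflate the individual readings above unstained background, but it should not materially inflate these differences.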